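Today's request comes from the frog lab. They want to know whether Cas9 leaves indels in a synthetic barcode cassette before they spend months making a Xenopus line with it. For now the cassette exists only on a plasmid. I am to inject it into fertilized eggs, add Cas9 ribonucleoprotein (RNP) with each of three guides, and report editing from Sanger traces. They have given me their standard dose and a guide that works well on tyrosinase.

Separating nuclei from cytoplasm before extracting DNA is the thing I must get right. In zebrafish, injected plasmid seems mostly to linger outside nuclei, unedited, and a frog egg has a great deal of cytoplasm. Total DNA could make a perfectly usable cassette look uncuttable. Rinsing would not help, because the background is inside the cells.

My starting procedure is to grind the embryos in ice-cold buffer and collect a pellet at 10,000 × g for 8 minutes. After resuspending it in 200 µL, I will underlay 200 µL of 1 M sucrose in PBS and centrifuge for 8 minutes at 5,000 × g and 4°C. I will repeat the cushion, digest the nuclei and amplify with backbone primers. For RNP, I will try double their standard amount, delivered after the plasmid.

Even the fish evidence is slim, and these conditions are unvalidated in frogs. I will therefore pilot a plasmid bearing the tyrosinase target, comparing its editing with the genomic site and with plasmid in the supernatant. Until that control works, a blank barcode trace tells me little.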